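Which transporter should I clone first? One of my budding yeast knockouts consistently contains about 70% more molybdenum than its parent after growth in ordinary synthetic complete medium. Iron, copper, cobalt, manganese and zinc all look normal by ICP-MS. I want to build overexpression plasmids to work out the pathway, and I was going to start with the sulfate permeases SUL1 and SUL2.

Test for iron deficiency before cloning either. Faulty high-affinity iron uptake, including that caused by inadequate copper supply, can raise Mo while all five of those metals look normal. Check chelator sensitivity, iron-regulon induction, and whether added iron or copper normalizes Mo. Mitochondrial dysfunction is the main rival, so look for low K and Mn and test glycerol growth with and without supplements.

Run fet3Δ alongside, because this profile comes from just one synthetic-medium screen. Other labs see Fe or Cu fall, so flag those decreases in further knockouts too.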